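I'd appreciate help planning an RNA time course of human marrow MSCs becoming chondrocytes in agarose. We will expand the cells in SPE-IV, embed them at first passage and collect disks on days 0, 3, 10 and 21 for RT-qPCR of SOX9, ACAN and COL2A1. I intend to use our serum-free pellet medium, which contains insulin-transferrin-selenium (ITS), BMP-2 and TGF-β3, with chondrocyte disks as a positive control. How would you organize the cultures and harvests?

Put 5% SPE-IV in your induction medium at embedding and leave it in for the entire time course. Although your pellet medium differentiates SPE-IV-expanded marrow MSCs in aggregates, it does not keep them alive in agarose. Used unchanged, it would have you extracting RNA from a dying population and reading the changes as differentiation. The supplement sustains good viability at day 10, and the cells still move toward cartilage.

Your positive control may not expose the problem, because chondrocytes appear to survive in agarose without that addition.

Here is how I would run it.

1. Supplement high-glucose DMEM to final concentrations of 5% SPE-IV, 1% ITS, 50 ng/mL BMP-2, 10 ng/mL TGF-β3, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 1 mM sodium pyruvate and 1% penicillin/streptomycin. This is still a serum-free medium.
2. Mix the first-passage MSCs into 2% low-melting agarose at 9 million cells/mL and form 100 µL disks. Budget 900,000 cells per disk, with replicates for each harvest and extras for microscopy.
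3. Take your day 0 samples once the gel sets, and put the remaining disks straight into the supplemented medium. Use it for the chondrocytes too, so that the conditions match.
4. Feed on each of the first three days, then at intervals of two to four days up to day 21. Keep the time between the last feed and harvest consistent.
5. Snap-freeze whole disks at each time point and extract their RNA with a procedure suited to agarose.
6. Stain the extra disks, undigested, with live/dead dyes on days 10 and 21.

The second staining matters because it isn't established how well viability holds after day 10, and you need to know what population your final RNA sample represents. Add those imaging disks to your cell budget, and have the medium with 5% SPE-IV warmed before you start casting.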